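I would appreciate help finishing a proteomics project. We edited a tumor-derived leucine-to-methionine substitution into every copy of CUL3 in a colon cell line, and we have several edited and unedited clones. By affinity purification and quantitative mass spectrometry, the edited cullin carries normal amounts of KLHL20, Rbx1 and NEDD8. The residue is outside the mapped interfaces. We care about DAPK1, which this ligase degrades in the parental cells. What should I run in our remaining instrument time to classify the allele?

Spend it on substrate capture and the response to depletion. Your spectra list the parts of the ligase, and that list can be normal even when a subtle scaffold change leaves the adaptor binding its substrate poorly.

1. Switch the bait to KLHL20. Treat edited and unedited clones briefly with proteasome inhibitor, and confirm similar DAPK1 inputs, because surplus substrate can conceal a binding defect. Use targeted acquisition to quantify the ratio of DAPK1 to KLHL20 in each eluate.

2. Give each clone control, CUL3 or KLHL20 siRNA, without the inhibitor. Quantify both knockdown targets and DAPK1 in the lysates. DAPK1 should climb in unedited clones. A flat response in well-depleted edited clones suggests that the ligase had already stopped controlling it.

3. If the genotypes differ, measure DAPK1 half-life, ubiquitination and mRNA, and revert the edit to see whether regulation returns. If capture is normal but turnover fails, investigate ubiquitin transfer.

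Support for this mechanism is limited, and its structural basis is unknown. Let your measurements decide, and classify the allele for DAPK1 only.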